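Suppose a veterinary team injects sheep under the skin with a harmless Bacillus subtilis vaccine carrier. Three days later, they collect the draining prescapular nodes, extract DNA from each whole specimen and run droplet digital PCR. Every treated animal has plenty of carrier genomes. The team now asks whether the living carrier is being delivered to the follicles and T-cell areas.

Count the bacteria where they lie, across entire sections of matched, untrimmed nodes. Stain the carrier, sheep B cells, T cells and nuclei, and scan several depths at about 40×. For each sheep, record intact organisms in adjoining tissue, capsule or subcapsular sinus, follicles and T-cell areas, then calculate the fraction in the latter two. Why bother? DNA extraction erases location, so bacteria trapped in attached lymphatics register just like those deep inside. Dead ones register too, so culture separate nodes. You need both growth and interior organisms to support live delivery that day.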